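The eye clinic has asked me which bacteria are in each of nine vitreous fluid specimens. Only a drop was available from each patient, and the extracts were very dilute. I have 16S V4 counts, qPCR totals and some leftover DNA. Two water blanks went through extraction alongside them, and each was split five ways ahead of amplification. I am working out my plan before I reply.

With so little template, the PCR also copies DNA from the kit. A few plentiful contaminants may reach every well, while the many present at a copy per well or fewer arrive by luck. An organism can therefore be unique to one patient and still come from a bottle. Being a plausible skin bacterium won't vouch for it.

I'll begin by seeing whether the blank replicates agree on a dominant contaminant. Assuming they do, I'll remove clusters under 50 reads, list each blank's top five contaminants, and find whichever is highest in each specimen. Suppose it holds 10% of that specimen's reads. I would accept taxa above 10%, even ones faintly present in blanks. From 2% to 10%, I would write "likely present" if all blanks lack them. Below 2%, I couldn't tell them from background and would leave them off.

That one-fifth cutoff has limited evidence behind it, so I'll check where sporadic taxa proliferate in my own blanks, relative to each replicate's top contaminant. Dilute specimens with no steady reference get replicate PCRs, and only reproducible taxa that controls don't explain survive.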